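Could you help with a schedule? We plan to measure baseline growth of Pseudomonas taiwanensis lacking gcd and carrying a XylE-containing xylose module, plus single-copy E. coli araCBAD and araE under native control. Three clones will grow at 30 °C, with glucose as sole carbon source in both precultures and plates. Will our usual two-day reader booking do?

A borrowed transporter makes me pause over any timetable, because extra capacity can cost a cell more than it delivers. In this background, araE can cause long, erratic lags on arabinose, probably through excessive expression, and the cultures that eventually grow may be mutants. Laboratories report mixed results, so that needs checking whenever arabinose growth is the question.

However, the trouble requires arabinose, which switches these genes on, and your cells never meet it. The defect doesn't show on glucose, so you have no reason to extend the run or rebuild the strain for this measurement.

Keep the two-day booking. Inoculate replicate wells of each clone at equal density, take the slope of ln(OD) against time during exponential growth, and report it as the glucose rate.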